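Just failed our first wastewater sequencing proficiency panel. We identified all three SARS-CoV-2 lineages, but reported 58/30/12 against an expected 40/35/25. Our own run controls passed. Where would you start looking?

I'd start with the allele frequencies at each lineage's unique mutations, grouped by amplicon. My best bet is amplification bias, since the third lineage came back at about half its expected share and the first at nearly one and a half times. First confirm that the provider's expected values are measured genome copy proportions, and ask how other participants using your primers did.

If the third lineage sits near 25% in some amplicons and far lower in others, look for mutations under those primers, especially near the 3' ends. Total depth can look fine because the other lineages fill the gap. Mask the affected amplicons and rerun the demixing. If that restores the proportions, the lasting fix is a current primer scheme or spike-in primers.

If the raw frequencies fit 40/35/25 but your output doesn't, the analysis is responsible. Check that the barcodes are current and that descendants and recombinants were summed correctly. Also confirm that primer trimming used the right BED file, because untrimmed primers can distort the frequencies themselves. Running a second demixing tool is a useful cross-check, though tools using one barcode per lineage can share a bias. Real genomes differ from their barcode and may carry a neighbor's mutations, shifting abundance between close relatives despite good depth and tight bootstrap intervals. If your lineages are close, simulate 40/35/25 reads from the provider's actual genome sequences. If the skew reappears, try WEPP, which fits individual genomes from the full mutation-annotated tree before summing by lineage.

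If the markers are widely scattered with no primer or barcode explanation, suspect too few template molecules. Check the Ct or copy number and run three independent RT-PCRs from the extract. Proportions that jump around call for more input or pooled replicates. A reproducible 58/30/12 across nearly all markers points instead to the material or its extraction, so request a fresh vial and exchange extracts with a lab that passed, or measure the ratio by mutation-specific digital PCR.

Your controls could pass through any of this unless they include a quantified mixture, since a single-lineage positive and a blank don't test proportions. Add a three-lineage mix at a sewage-like concentration to routine runs, with limits at least as tight as the provider's. Preserve the original analysis for your corrective action report, and verify the fix on different ratios so you know you haven't just tuned it to this panel.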